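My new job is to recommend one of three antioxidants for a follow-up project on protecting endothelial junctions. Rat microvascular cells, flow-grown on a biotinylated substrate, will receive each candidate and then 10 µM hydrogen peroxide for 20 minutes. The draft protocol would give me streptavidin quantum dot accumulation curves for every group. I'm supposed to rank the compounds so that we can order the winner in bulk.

Before ranking protection, I need to know that there is junctional damage to prevent. Dots can't tell me that. Even at rest, their apparent permeability here is about four times that of the smaller avidin. This peroxide exposure also strips the glycocalyx and raises the dot value severalfold with no significant change for avidin. I could end up buying a compound that lowers dot signal and does nothing for junctions.

I'll request separate FITC-avidin runs for every group, including untreated and peroxide-only controls. They need 0.09 µM tracer in Ringer's with 1% albumin, imaged in brief clear flushes every 2 minutes for 20 minutes. I'll convert slope over luminal intensity to permeability by multiplying by volume over wall area, then inspect the borders. Platelet-activating factor at 10 nM will be my positive control.

Dot values get their own apparent permeability column, as crossing isn't established. I'll rank candidates by how well they prevent border avidin accumulation. If peroxide adds none, as I expect, I'll hold the order and revise the challenge.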